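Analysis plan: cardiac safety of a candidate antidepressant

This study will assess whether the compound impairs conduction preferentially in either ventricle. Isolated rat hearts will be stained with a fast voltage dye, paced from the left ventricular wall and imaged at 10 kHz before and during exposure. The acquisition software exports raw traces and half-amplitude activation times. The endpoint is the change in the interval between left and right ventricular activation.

We will inspect upstroke shapes and retime all sites at the Savitzky–Golay derivative peak on the initial fast rise, reporting both timings. In mice, a slow second phase over the right ventricle, probably septal fluorescence, can make half-amplitude times about 2 ms late, and derivative timing removes only about half of that. These estimates are tentative and may differ in rats or during drug exposure. Wherever upstrokes have two phases, we will attribute a 1–2 ms lag or change to conduction only if unipolar electrograms confirm it.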